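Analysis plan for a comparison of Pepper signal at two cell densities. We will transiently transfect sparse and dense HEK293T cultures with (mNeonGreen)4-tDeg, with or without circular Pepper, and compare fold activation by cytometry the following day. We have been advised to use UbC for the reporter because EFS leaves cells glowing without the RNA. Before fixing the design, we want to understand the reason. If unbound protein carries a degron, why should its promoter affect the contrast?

Rationale. In transiently transfected HEK293T cells, the EFS reporter is bright without Pepper and activates only about twofold, whereas the UbC reporter is nearly dark and activates roughly tenfold. EFS also produces considerably more reporter mRNA. How that extra expression spoils the contrast is unsettled. Protein may be made faster than the cell can degrade it. Alternatively, a fixed fraction may always survive and become visible at high expression, while the supply of Pepper caps the activated signal. Only on the second explanation would extra Pepper be expected to recover some contrast. UbC helps under both, so the design does not depend on choosing between them.

Measurement. Each density will have three wells with Pepper and three without, at 500 ng per plasmid. We will replace the medium at 5 h and read the FITC channel (525/40) 24 h later.

Analysis. Activation will be the mean fluorescence with Pepper divided by the no-Pepper mean at the same density. We will use the UbC reporter in every well and compare the two densities on that ratio.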